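A biophysicist would naturally assume that protein flash-frozen in glycerol comes back as it went in. Yet I read that dye-labelled EF-Tu, whose fluorescence reports whether it is open or compact, sometimes thaws with a spurious population resembling the compact form. Nobody knows why, and the molecules still shine.

Catechol dioxygenase, a ring-cleaving enzyme, has its own unexplained trouble with cold. Freezing can abolish its activity, and crude extract can lose about half in a day in the refrigerator, so that a good gene seems to encode a useless product.

What I take from the pair is that keeping a substance and keeping its working state are separate achievements.

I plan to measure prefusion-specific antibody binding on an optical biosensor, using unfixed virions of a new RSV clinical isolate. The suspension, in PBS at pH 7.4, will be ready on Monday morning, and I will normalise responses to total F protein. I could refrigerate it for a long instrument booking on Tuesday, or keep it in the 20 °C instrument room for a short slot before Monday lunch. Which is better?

Tuesday requires me to treat stored material as fresh, and storage can strip out the least tolerant state while the bulk remains. Prefusion F is my equivalent of enzyme activity, and total F would comfort me as falsely as those glowing molecules. Binding would read low, and normalising would not repair it.

The match fails at the remedy, since unfrozen EF-Tu is kept on ice. Many RSV isolates actually fare worse at 4 °C than at 20 °C, also without explanation. A sensitive suspension can lose much of its prefusion signal in a refrigerated day with no change in total F. Whether mine would, and how much the sensor would register, I don't know.

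I'll take Monday, holding at 20 °C and aiming to start within two hours, because prefusion F declines there too. Spare portions can sit at each temperature for triplicate dot blots at zero, 12 and 24 hours, with AM22 for prefusion F and palivizumab for the total. I'll book next-day sessions only if the stored virions stay near baseline.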